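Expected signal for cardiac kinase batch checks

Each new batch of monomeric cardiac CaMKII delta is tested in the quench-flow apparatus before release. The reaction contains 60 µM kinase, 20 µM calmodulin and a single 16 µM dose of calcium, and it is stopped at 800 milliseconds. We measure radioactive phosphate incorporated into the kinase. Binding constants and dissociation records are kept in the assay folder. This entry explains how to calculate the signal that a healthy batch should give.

The usual calculation takes fully loaded calmodulin (CaM4) from the equilibrium Adair-Klotz equation and treats it as the sole activator. Here that can set the target about 100 times too high, so good batches would fail. The likely cause is that scarce calcium is scattered over partly filled molecules, whose N-lobes release it quickly while their C-lobes fill slowly.

1. Fix total calcium at 16 µM across all species, because every ion that binds leaves the free pool.
2. Write mass-action rate equations for nine calmodulin states, with zero to two ions per lobe. Replacing equilibrium loading is by far the largest correction.
3. Give each state a kinase-bound counterpart, because calmodulin mostly binds before it finishes loading. Omitting this route causes a smaller, severalfold underestimate.
4. For each loading step, set Kd(calcium, free calmodulin)/Kd(calcium, bound calmodulin) equal to Kd(kinase, before loading)/Kd(kinase, after loading). This keeps the cycle thermodynamically consistent. Fit the dissociation records to divide the ratio between on and off rates.
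5. Let bound subunits pair and phosphorylate at about 1 per second with CaM4 and 0.05 to 0.1 per second with one full lobe, since partial loading activates weakly. Integrate to 800 milliseconds.
6. Sample uncertain constants and rank their partial rank correlations with the signal to learn which need measuring. Include pairing affinity and kinase affinity for calcium-free calmodulin.
7. Plot free calcium and all states to catch bookkeeping mistakes. Combined CaM4 cannot exceed 4 µM, since each molecule needs four ions.

The quoted errors describe well-mixed monomer models and lack experimental validation, so confirm the target with a trusted batch. This procedure covers calcium below roughly 50 µM and reactions within about five seconds. Recalculate the errors for holoenzymes, pulses or clamped calcium.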